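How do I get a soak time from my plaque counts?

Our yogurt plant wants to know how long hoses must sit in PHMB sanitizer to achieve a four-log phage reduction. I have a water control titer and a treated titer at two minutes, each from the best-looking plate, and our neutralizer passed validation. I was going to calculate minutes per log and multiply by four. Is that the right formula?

A plaque marks one infectious unit, whether that is a single phage or a hundred stuck together. PHMB can clump intact phages, so your rate may partly measure clumping. Neutralizer validation cannot tell you, since it never exposes phage to active PHMB.

Before fitting anything, run three independent time courses with water controls, sampling at 0, 2, 10, 20 and 30 minutes. Neutralize by immediate 50-fold dilution and plate tenfold steps past the expected blank. Convert every count separately: titer = plaques × 50 ÷ (mL plated × dilution).

Counts should drop tenfold per step, within counting error, and titers should never climb by more than the control's scatter. If either condition repeatedly fails, suspect aggregation and derive no soak time. Report the highest well-supported titer at or after each candidate time as minimum survival.

If both hold, read off when log₁₀(control ÷ treated) actually reaches four. Call that a reduction in plaque-forming units, because stable clumps could pass. Evidence on this effect is sparse, so seek electron microscopy showing broken particles before promising kill.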